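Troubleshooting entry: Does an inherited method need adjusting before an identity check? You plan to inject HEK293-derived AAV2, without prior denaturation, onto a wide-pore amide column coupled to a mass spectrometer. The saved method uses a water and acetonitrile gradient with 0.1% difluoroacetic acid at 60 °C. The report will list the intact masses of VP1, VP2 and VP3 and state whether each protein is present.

No adjustment is needed for this report.

These settings cause trouble when fluorescence peak areas are used to quantify AAV2's VP1 and VP2 separately. The two proteins overlap at 60 °C, and integration assigns part of VP1 to VP2. The apparent VP1:VP2 ratio falls to about half its value at 25 °C, so that job calls for the cooler column.

Your report asks only for masses and presence. VP1 and VP2 differ widely in mass, and the spectrometer distinguishes them even when they leave the column together. Nothing you will write down depends on where a boundary falls between their peaks.

Run a blank and then the sample. Average the spectra across each protein's elution region, deconvolute them, and compare the masses with those expected for your construct, allowing for ordinary processing such as N-terminal acetylation. If one region yields both the VP1 and VP2 masses, record both proteins as present.

Keep the saved method at 60 °C and carry out the identity check.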